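A treatment can wreck a specimen yet spare the small thing you detect. Dip nematodes briefly in near-boiling water and they die, losing most of their obscuring gut fluorescence for unknown reasons. Fluorescent markers anchored in membranes generally keep shining, although soluble ones fare badly.

Likewise, you'd expect detergent to strip DNA from lightly fixed assemblies of the protein p53, since the fixative barely reacts with double-stranded DNA. Yet they cross a gel together, whether bonded or trapped. Both signals outlast expectations.

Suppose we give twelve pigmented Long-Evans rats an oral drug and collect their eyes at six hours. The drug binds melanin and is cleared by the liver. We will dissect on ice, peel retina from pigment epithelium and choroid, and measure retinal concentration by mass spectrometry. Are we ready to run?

We are attempting a delicate separation on untreated tissue, and people who assume that treatment erases signals forgo useful treatments. Here formalin is our hot water, and drug our marker. Fresh retina tends to carry pigment away, and 1% contamination with tissue a hundredfold richer doubles the apparent exposure.

Brief fixation separates the layers more cleanly and, for unknown reasons, leaves roughly fresh drug levels in pigmented eyes. So draw any ocular fluids first, remove the eye, and fix it in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature before peeling. The evidence is thin, so first compare fixed and fresh fellow eyes, keeping retina, pigmented layers and sclera together in both.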